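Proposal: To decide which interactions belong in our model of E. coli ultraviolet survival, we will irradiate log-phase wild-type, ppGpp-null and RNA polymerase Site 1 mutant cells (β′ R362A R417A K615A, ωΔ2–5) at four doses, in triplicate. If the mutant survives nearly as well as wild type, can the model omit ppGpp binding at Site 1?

Review: This treats an intended shutdown as an achieved one. Whatever activity escapes can sustain the response, which then seems not to need it. Software set to erase vowel variability from a speaker's headphones can leave much of it, probably through tracking errors, so continuing speech corrections falsely appear independent of hearing.

Your allele, designed from low-resolution structures, leaves most of the guanine pocket intact and probably still binds ppGpp. Its mild phenotype could make you drop a dominant survival route.

Use β′ K615A I619A D622A Q623A with ω intact, which removes base recognition and approaches ppGpp-null sensitivity. Before omitting anything, verify loss of binding by titrating purified mutant and wild-type elongation complexes against 0.1 µM radiolabeled ppGpp.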